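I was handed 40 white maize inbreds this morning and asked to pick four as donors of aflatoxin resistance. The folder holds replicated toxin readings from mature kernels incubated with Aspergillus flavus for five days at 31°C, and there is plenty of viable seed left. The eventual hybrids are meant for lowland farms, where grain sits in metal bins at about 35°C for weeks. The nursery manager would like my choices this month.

If I simply sent the four cleanest lines, I could be recommending resistance that disappears in those bins. Heat can weaken a living kernel's defences while barely restraining the fungus, so my best inbred at 31°C might match the susceptible check at 35°C. The evidence comes from very little germplasm, which means I have to test whether it applies to mine.

I will shortlist ten lines and assay intact kernels at both temperatures concurrently, with three replicates in each of two runs. Moisture, duration and the local isolate will stay the same. Each incubator also needs resistant and susceptible checks and killed kernels. If heat raises toxin only in living kernels, I will suspect failing resistance. Checks that separate at 31°C but converge at 35°C will be no reason to discard the run.

I will analyse log toxin for line, temperature and their interaction, and count spores separately because they do not reliably track toxin. My donors will be those whose worse temperature mean is lowest. If none holds up, I will request more germplasm.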